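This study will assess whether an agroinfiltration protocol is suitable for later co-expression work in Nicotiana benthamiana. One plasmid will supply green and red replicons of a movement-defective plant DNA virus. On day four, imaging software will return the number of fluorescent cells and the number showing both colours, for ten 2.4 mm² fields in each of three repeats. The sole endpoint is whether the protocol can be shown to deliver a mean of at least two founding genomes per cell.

We will use the standard equal-share calculation. That calculation underestimates founder number when the colours contribute unequally, as linked replicons can, and this matters when the actual value is needed. Our endpoint requires only a minimum. With independent founders, any imbalance makes double-positive cells rarer, so it cannot push an inadequate protocol over the threshold.

Thresholds for each channel will be set on single-colour controls. For each repeat, we will calculate f as the number of double-positive cells divided by the number of fluorescent cells, and then calculate 4 artanh(f). This is a lower bound on mean founder number, assuming independent Poisson founders and no spread between cells. A bound of two corresponds to an f of about 0.46.

We will bootstrap whole plants to obtain a one-sided 95% confidence limit, and report the result with the words "at least". A value below two will mean only that the minimum has not been demonstrated. If the lower confidence limit reaches two, we will accept the protocol without estimating colour shares.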